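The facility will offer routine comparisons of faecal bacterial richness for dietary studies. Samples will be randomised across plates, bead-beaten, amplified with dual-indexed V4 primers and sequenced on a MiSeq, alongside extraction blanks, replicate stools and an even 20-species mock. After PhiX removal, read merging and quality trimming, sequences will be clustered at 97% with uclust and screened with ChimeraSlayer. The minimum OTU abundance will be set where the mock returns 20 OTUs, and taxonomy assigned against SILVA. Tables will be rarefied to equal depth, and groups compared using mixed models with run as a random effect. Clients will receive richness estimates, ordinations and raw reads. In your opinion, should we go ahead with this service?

Several familiar threats to a richness comparison are already covered. Stool has enough bacterial DNA that reagent contamination should be minor, and the blanks would reveal it. Bead-beating limits the loss of tough-walled organisms, while randomisation keeps plate effects from tracking diet. Rarefaction discards reads but is reasonable here because observed richness depends on depth.

Clustering with uclust can leave many spurious OTUs, and ChimeraSlayer will miss some chimeras. The abundance cutoff is meant to remove these, so much depends on its calibration. Each mock species makes up nominally 5% of the community. Even allowing for amplification bias, the cutoff can rise until the most abundant artefact disappears without threatening a real member. The mock therefore shows what the filter gains but hardly anything about what it costs.

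Stool has a long tail of real taxa below roughly 0.1%, where artefacts also occur. A cutoff in that range could remove much of the richness being measured. A diet that eliminated rare species might appear to do nothing, while a fibre-driven bloom could push surviving taxa below the cutoff and exaggerate species loss. Throughout, the blanks would be clean, replicate stools would agree, and the mock would return 20 OTUs by construction. Abundance-weighted ordinations would probably suffer much less.

The service should wait for one added validation, because substantial loss of real taxa is likely, although its size is uncertain. Calibrate the cutoff with known strains spanning roughly four orders of magnitude, both as a staggered mock and spiked into stool lacking them, checking recovered identities and false OTUs at the working depth. Launch if this establishes a useful detection limit, with richness described to clients as the number of taxa detected above that limit.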